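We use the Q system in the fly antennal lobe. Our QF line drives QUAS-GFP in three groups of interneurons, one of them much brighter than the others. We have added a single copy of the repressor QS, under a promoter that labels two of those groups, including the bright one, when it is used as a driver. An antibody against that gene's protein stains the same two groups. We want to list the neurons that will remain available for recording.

The list follows from how a cell becomes fluorescent.

QF activates the reporter, and QS inhibits QF by binding it. Let A be the amount of QF in a cell, and R the amount that the cell's QS can neutralise. In a simplified model with tight binding:

free QF ≈ max(A − R, 0)

The cell goes dark only if free QF falls below the level needed for visible GFP. Crossing off both stained groups assumes that any R above zero achieves this.

Neither piece of evidence supports that assumption. When the promoter is used as a driver, a little activator yields many reporter molecules, so weak activity can look convincing. QS made directly from that promoter gets no such amplification. The antibody, meanwhile, reports the native protein, whose abundance need not match that of QS. Since A also varies between cells, the same R can silence one group and leave another lit. Fewer cells may disappear than either map predicts.

Each step follows from this:

1. Rank the groups by brightness without QS, as a rough guide to A, and note which contain the native protein.
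2. Provisionally expect loss in the moderate, stained group and retention in the unstained group. Mark the bright, stained group as liable to escape.
3. Because A and R are unknown, image the exact recording genotype beside siblings without QS, using identical settings. Identify cells with a marker independent of GFP.
4. Score neurites as well as cell bodies, since one missing cell can hide within counting variation.
5. If unwanted cells persist, raise R with a second QS copy or a QS line specific to them, and image again.
6. Plan recordings from the observed list.

The model explains escape but cannot forecast it numerically. Check again whenever the driver, insertion or dosage changes.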